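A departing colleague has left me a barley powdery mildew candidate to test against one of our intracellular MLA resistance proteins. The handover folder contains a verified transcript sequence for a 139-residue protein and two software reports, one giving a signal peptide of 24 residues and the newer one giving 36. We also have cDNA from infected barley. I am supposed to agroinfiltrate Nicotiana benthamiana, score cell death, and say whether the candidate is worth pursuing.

I must clone the complete coding sequence and test it alongside a ladder of truncations in the first experiment. Picking the newer report would be a gamble, because the programs disagree and 36 residues is unusually long. Losing a few residues beyond the true boundary can erase recognition. Keeping everything can also hide it, as some effectors need the signal peptide removed.

My ladder will lack 20, 24, 30 and 36 residues, covering both predictions. By the rule 3k + 1 for k deleted residues, the inserts start at nucleotides 61, 73, 91 and 109. Each needs an added start codon and the original stop. All five constructs will share a vector and be tested with and without MLA, with a recognised pair nearby.

I will pursue the candidate if any construct repeatedly gives MLA-dependent death, and check negatives in resistant and susceptible barley where practical. There is too little evidence to predict which form will work, and whichever does will not prove either program right about natural cleavage.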